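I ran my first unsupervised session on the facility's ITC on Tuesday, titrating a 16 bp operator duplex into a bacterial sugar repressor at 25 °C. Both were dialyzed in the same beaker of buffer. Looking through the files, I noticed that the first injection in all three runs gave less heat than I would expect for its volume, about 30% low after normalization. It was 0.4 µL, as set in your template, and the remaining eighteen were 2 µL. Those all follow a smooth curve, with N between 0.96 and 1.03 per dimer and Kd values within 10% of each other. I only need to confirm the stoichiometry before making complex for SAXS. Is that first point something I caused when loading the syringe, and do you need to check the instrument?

You didn't cause it, and the instrument doesn't need checking. The first injection is almost always low because a little titrant diffuses out of the tip during equilibration, and any slack in the plunger drive reduces the volume delivered. That is why the template starts with a throwaway 0.4 µL injection. Exclude that point from each fit, if you haven't already, but keep its volume in the injection table.

Three runs with N between 0.96 and 1.03 confirm one duplex per dimer, so go ahead with the complex.

For SAXS, mix with a 10 to 20% molar excess of DNA, at concentrations well above the Kd. Remove the free duplex by gel filtration or SEC-SAXS, since DNA scatters strongly, and save the running buffer for your blank.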